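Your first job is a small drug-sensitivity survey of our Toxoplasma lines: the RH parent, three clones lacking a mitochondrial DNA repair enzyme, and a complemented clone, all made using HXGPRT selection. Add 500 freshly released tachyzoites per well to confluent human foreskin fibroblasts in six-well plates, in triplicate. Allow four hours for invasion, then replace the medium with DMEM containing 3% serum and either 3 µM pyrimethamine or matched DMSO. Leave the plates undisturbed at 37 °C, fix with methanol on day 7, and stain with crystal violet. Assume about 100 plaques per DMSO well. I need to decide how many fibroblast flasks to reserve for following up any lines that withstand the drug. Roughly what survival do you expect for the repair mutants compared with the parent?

Pyrimethamine inhibits the parasite's dihydrofolate reductase, and 3 µM is well above the typical submicromolar inhibitory concentration for RH, with 1 µM routinely used for selection. The parent should form no plaques, so the issue is whether anything about the engineered lines would let them escape.

The most consequential difference would be a resistant DHFR-TS cassette left from construction. These lines were all made with HXGPRT, however, which acts in purine salvage and gives no protection against an antifolate. The same applies to the complemented clone.

The repair defect could raise the mutation rate, but in mitochondrial DNA, whereas DHFR-TS is encoded in the nucleus. A mitochondrial mutator might matter for atovaquone, whose target is mitochondrially encoded, but it offers no obvious route to pyrimethamine resistance. Each line also contributes only 1,500 parasites to the drug wells, about 300 of them plaque forming. That is far too few to expect a spontaneous resistant mutant, even with a substantially raised mutation rate.

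The mutants might grow more slowly and so persist longer under drug, but a visible plaque requires repeated rounds of replication and lysis. Slow growth would shrink their DMSO plaques without producing any in the treated wells. The four hours before dosing allow invasion but hardly a division, and the drug reaches intracellular parasites and remains for the whole week. Host folate and serum are not expected to rescue growth at this dose in ordinary DMEM.

The forecast, with high confidence, is essentially zero plaque survival for all three mutants, the parent and the complemented clone. No plaques against about 300 in the controls would put survival below roughly 1% for each line at 95% confidence. A mutant-to-parent ratio would be undefined, and the result would not exclude differences at lower doses. No fibroblast flasks need to be reserved for resistant lines.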